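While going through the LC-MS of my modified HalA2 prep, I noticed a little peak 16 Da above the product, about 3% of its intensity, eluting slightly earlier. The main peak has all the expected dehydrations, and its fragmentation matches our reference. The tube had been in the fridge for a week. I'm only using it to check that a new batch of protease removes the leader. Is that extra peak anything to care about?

No, it's fine for your protease check. A small +16 Da peak eluting slightly earlier is almost certainly oxidized peptide, most likely a sulfoxide on a thioether bridge or a methionine. That is common after a week in the fridge, and at about 3% it won't affect your ability to see whether the leader comes off.

Run the digest as usual alongside a no-protease control and, if you have any left, the old batch of enzyme. Look for loss of the full-length peptide and appearance of the core at the expected mass. The +16 Da satellite will probably carry over to whichever fragment holds the oxidized residue, so don't mistake it for miscleavage.

Freeze the remainder in aliquots, or lyophilize it, to slow further oxidation. I'd only revisit the peak if it grows substantially and you want this prep for quantitative activity measurements, since thioether oxidation can reduce lantibiotic activity.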